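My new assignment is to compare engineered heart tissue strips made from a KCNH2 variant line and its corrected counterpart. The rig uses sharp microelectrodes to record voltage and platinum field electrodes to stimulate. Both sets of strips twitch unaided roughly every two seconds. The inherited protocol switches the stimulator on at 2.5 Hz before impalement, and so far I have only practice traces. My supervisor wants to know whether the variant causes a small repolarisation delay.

Field electrodes will cut diastole short just as a pipette pulse would. If the variant channels close sooner, less outward current remains late in the interval, and natural beats may take off from a more positive voltage. That probably alters other channels' availability and hence APD. By driving the strips from the outset, I could erase the difference I am meant to find. At 2.5 Hz I would also risk discarding the strips that repolarise too slowly to follow.

So the main change is to begin with the stimulator off.

1. I will declare two endpoints in advance, spontaneous APD90 and APD90 at 1 Hz, each with a significance threshold of 0.025.
2. Once an impalement is stable, I will save 1–2 minutes of natural beating with no holding current.
3. I will drive the strip at 1 Hz for about a minute, until APD is steady. If natural beats break through, I will use the lowest rate that controls both lines.
4. I will try slower rates as far as the rhythm permits, and only afterwards 2, 3 and 4 Hz, tabulating the fraction that follows each.
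5. For every condition I will average at least ten consecutive stable beats for APD20, APD50, APD90, cycle length, amplitude and peak upstroke velocity. I will read voltage both at the diastolic trough and just before the upstroke or stimulus.

If only spontaneous APD differs, cycle length comes first. Rate is an unlikely cause if the longer-APD strips beat at least as fast. Otherwise I need overlapping cycle lengths, and any correction formula must be checked against my paced data.

A depolarised take-off that vanishes with pacing, plus a slower upstroke and longer APD20, would point to diastole. Support for this explanation is narrow and the size of the masking is unknown, so I will request hERG deactivation measurements too.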